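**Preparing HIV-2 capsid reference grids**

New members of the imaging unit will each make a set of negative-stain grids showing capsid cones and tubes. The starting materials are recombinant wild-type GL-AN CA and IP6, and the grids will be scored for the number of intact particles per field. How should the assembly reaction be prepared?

1. Combine 200 µM CA, 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6 (final concentrations). Glutamate starts assembly within minutes, whereas the customary NaCl gives little or none.
2. Ensure that the pH is 7.0, because lower values give mostly spheres.
3. Allow one hour at 37 °C for particles to form.
4. Include matched reactions in 1 M sodium glutamate and in 1 M and 3 M NaCl, because labs' results disagree.
5. Inspect each by electron microscopy, since aggregates also look cloudy. Keep the grids with ordered cones and tubes.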